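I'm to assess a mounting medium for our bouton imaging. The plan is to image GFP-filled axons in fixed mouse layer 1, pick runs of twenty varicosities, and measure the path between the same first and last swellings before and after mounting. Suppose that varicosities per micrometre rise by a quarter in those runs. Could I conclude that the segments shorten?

These objects are picked purely by form, and such picking tends to sweep in unrelated things. Some of my swellings may be hollow or contain only mitochondria, and synapses may lie unseen between them. Labs differ on how often, so a claim about synapse density would need checking in our own axons.

But the error only matters if I equate a swelling with a synapse. Here I'm relocating the same landmarks in fixed tissue, and a mitochondrial bulge marks a position as well as a bouton does. With the count held at twenty, only length can change the ratio.

So yes, that rise would mean segments 20% shorter. I'll use all twenty swellings, apply no synaptic correction, and report the paired lengths.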